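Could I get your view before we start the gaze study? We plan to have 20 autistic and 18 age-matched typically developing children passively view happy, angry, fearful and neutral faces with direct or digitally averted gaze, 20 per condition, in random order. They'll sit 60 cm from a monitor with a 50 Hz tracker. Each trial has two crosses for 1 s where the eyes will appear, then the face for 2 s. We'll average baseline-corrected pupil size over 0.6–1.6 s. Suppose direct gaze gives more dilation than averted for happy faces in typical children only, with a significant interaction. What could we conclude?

My first thought is that moving the irises shifts the dark and white patches exactly where the children are looking, and pupils respond to local brightness. But the edit mostly rearranges a tiny area, and it applies to every expression and both groups. Even if typical children look at the eyes more, a brightness effect should also appear with their angry, fearful and neutral faces, so it hardly explains a happy-only result.

Assuming that's the group-by-gaze-by-emotion interaction, I'd conclude that eye contact from a smiling face raises pupil-linked arousal more in typical than in autistic children. With 20 autistic children, I'd describe their response as reduced, without claiming it is absent.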